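To locate cortical layers, physiologists find the depth where slow brain waves flip polarity. In anaesthetised two-week-old rats, immature middle-layer currents leave that point much deeper than in adults, so adult landmarks put it too shallow.

To measure RNA cleavage, biochemists correct gel bands for the intact probe's dimness. A probe that is dim in solution can brighten in gels, probably through chemical damage to its quencher, so solution corrections understate cleavage. Both methods import a number from circumstances that no longer apply.

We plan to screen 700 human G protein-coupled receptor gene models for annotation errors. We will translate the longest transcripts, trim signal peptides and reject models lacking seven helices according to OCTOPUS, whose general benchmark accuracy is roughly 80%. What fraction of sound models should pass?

Answering 80% would import a number too, making close relatives look like a varied sample. The benchmark is our adult rat, or our probe in solution. Within one family, a single blind spot probably recurs, and as few as half might pass, costing us good genes.

Neither benchmark standing, profile use nor a familiar fold fixes the rate. Experience varies between labs, so measure it:

1. Estimate from curated annotations how many entries should have seven helices.
2. Run several algorithms through our pipeline on trusted members of every large subfamily.
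3. Combine them in a consensus, weighting predictors by accuracy (0 to 1) and experimental topology by about 20.
4. Inspect unusual counts and split votes before rejecting any model.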